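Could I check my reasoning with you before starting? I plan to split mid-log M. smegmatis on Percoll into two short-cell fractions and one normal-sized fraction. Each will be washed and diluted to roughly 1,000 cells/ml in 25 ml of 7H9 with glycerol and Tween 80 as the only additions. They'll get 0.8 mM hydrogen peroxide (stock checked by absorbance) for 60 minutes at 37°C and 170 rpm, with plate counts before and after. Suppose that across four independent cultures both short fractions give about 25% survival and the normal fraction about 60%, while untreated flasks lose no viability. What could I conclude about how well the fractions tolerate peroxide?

The first thing I would check is whether the dose holds, since mycobacterial catalase could lower it unequally between fractions. Each flask contains 20 µmol of peroxide and only about 25,000 cells. Removing even a tenth would require each cell to destroy roughly 5 × 10¹³ molecules in an hour, orders of magnitude beyond what a bacterium could manage at this concentration. You have also left out ADC or OADC, whose catalase really would destroy the dose. Trace metals in 7H9 may cause some decomposition, but that should be modest and equal across flasks.

Clumping deserves a thought, because an aggregate still gives a colony if just one member survives. If individual survival were 25% everywhere, the normal fraction would need about three independently surviving cells per colony-forming unit to reach 60%, with the short fractions remaining single. That is substantial, selective aggregation, which is unlikely in fractionated, washed cells kept in Tween, and it would be obvious when you check their lengths under the microscope. Some longer cells will be septate, but even if every one behaved as two cells, survival would reach only about 44%.

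Fractionation could also stress the cells. However, all three fractions go through Percoll and washing, the large dilution leaves very little carryover, and the untreated flasks show that handling alone is not killing them. There is no particular reason to expect hidden injury confined to both short fractions.

You could therefore conclude that both short-cell fractions tolerate this peroxide challenge less well than the normal-sized fraction, with about 2.4-fold lower survival, measured as colony formation after 60 minutes at 0.8 mM. That is a difference between the fractions as isolated. It does not establish that shortness itself causes the sensitivity, since Percoll sorts by buoyant density and the fractions may also differ in cell age or composition.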